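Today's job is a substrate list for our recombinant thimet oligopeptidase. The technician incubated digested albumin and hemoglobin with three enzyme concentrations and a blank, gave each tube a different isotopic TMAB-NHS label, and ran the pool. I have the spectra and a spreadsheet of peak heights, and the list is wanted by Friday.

I cannot assume a smaller peak means cutting. Impurities in each label can iodinate Tyr and His or cyanylate Cys, draining channels unequally. I will search for iodination (+125.897, +251.793 Da) and cyanylation (+24.995 Da), then drop every peptide containing those residues. That includes unmodified forms, since they are what gets drained and their side products can go unseen. Only the rest, perhaps half, get scored as 1 − enzyme/blank. Our labels might be clean, but I would first need identical untreated aliquots to show equal channels and negligible side products.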